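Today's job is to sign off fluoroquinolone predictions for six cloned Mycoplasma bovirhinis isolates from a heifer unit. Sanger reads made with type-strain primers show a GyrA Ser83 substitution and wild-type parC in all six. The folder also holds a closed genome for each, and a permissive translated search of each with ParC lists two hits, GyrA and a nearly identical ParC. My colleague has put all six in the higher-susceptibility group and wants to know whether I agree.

Each closed genome has just one ParC hit besides GyrA, and that settles it for me. A wild-type read can mislead in this species when a divergent homolog, parC′, carries a Ser80 change that type-strain primers miss. A permissive search of complete genomes would have revealed that gene, so these reads cover the only copy and I need no extra primers. The GyrA change alone doesn't predict low susceptibility. I'll approve all six as predicted higher susceptibility, which describes their likely inhibitory concentrations and doesn't promise a cure.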